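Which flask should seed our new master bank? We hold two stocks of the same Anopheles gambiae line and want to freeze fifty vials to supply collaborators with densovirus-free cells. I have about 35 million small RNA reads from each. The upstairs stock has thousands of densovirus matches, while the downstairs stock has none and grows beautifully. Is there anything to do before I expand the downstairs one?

Test the downstairs cells by PCR first, or you could distribute fifty infected vials. Two stocks of a line can both carry densovirus while only one makes small RNAs from it. The upstairs result therefore gives you reason for suspicion, and it cannot serve as proof that infection would show up downstairs. Healthy growth is also common in infected cultures.

Make random-primed cDNA from total RNA and amplify two viral regions plus a host ribosomal protein gene. Include positive and water controls, and reactions without reverse transcriptase. Do this with untreated, DNase-treated and RNase-treated portions. A DNase-resistant signal that depends on reverse transcription means transcripts, whereas an RNase-resistant one means DNA. Look for agreement between the amplicons. If the upstairs reads are piRNAs from one short stretch, put your primers elsewhere, as that stretch might be integrated.

Bank the cells as "virus not detected" only after a controlled negative. Until then their status is undetermined. There is too little evidence to quote odds of a hidden infection, but you can check yours this week.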